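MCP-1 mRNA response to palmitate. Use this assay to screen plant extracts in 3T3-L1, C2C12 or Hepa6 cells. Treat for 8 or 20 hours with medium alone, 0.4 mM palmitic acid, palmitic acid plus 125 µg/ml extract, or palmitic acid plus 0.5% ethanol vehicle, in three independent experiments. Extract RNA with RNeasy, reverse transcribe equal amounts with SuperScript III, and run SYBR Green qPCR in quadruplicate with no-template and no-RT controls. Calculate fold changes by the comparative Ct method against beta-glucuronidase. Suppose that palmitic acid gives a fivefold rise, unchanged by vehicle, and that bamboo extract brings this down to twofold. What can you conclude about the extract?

The obvious reading is that bamboo extract suppresses the induction of MCP-1 mRNA by palmitate. Going from fivefold to twofold is a 60% fall in transcript level, or removal of 75% of the rise above baseline.

Because the result is a ratio, it could mislead if the extract raised beta-glucuronidase mRNA instead of lowering MCP-1. To explain the whole effect, however, the reference would have to rise 2.5-fold, appearing about 1.3 cycles earlier in extract-treated samples. That is a large change for a routinely stable reference, and nothing here suggests it. Since equal amounts of RNA were reverse transcribed, it would also be visible in the raw Ct values already collected. Ethanol is accounted for by the unchanged vehicle response, and having fewer cells would not by itself lower a normalised ratio.

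The straightforward reading holds. At 125 µg/ml, bamboo extract substantially but incompletely inhibits palmitate-induced MCP-1 mRNA expression in the cell line and at the time tested. Report the mean and spread of the three independent experiments and score the extract as a hit.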